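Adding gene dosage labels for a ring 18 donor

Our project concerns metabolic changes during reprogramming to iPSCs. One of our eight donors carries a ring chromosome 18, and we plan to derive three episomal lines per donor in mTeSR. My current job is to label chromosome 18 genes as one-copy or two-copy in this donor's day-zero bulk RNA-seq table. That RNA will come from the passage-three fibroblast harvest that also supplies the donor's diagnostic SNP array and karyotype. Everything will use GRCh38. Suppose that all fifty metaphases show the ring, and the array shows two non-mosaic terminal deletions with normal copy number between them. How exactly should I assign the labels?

The ring brings more than its two deletions, because it is also unstable in mitosis and can be lost or doubled. Fifty ring-bearing metaphases put ring-free cells below about six percent of the dividing population, with 95% confidence. The array also samples nondividing cells, and its normal interior copy number argues against substantial loss, doubling or a duplication beside the fusion. Rare aberrant cells wouldn't change a bulk label.

Episomal reprogramming and expansion in mTeSR could favour cells that lose the ring and duplicate the normal homologue. But my RNA precedes all of that. Fibroblast culture could shift the population too, except that RNA, array and karyotype come from one harvest, so I am measuring copy number in the material I am labelling.

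Circularisation might silence genes near the junction, and some deleted genes may be compensated. Both affect expression while leaving the DNA count alone, so the array should determine the labels. The shared genome build lets me intersect coordinates directly. Each breakpoint lies between the last deleted probe and the first normal one, and only genes touching those intervals lack a clean assignment.

I'll intersect GRCh38 gene spans with the array segments, labelling genes wholly within either terminal deletion as one-copy and genes wholly within the retained interior as two-copy. Any gene overlapping a breakpoint interval gets marked as boundary instead. I'm confident in these labels for this donor's day-zero table.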